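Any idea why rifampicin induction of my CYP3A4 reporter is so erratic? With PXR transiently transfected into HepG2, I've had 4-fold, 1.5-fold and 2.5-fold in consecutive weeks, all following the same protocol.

My best bet is variable transfection, driven by the state of the HepG2 cells. They clump and transfect unevenly, and the PXR dose matters: too little limits induction, while too much raises the baseline. Seed a counted single-cell suspension from subconfluent flasks within a narrow passage range, stick to one prep of each plasmid, and titrate PXR at about 2 to 20 ng per well in a 96-well plate.

Next is background PXR activation by serum or solvent, so use one lot of charcoal-stripped serum and hold DMSO at 0.1%. Third is rifampicin, which oxidises in solution. Freeze single-use aliquots in the dark and dilute fresh to 10 µM for a 24-hour treatment.

Your existing raw counts are the quickest way to separate these. Low Renilla, or whichever control you use, in the poor weeks points to transfection. A raised normalised vehicle signal suggests background activation or excess PXR, while a steady baseline with a lower induced signal suggests the drug. Then run one plate comparing old and fresh rifampicin with 1 µM SR12813, with and without PXR.

If it stays erratic, move to a stable PXR reporter line. Also check that your construct includes the distal XREM enhancer, since the proximal promoter alone responds weakly.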